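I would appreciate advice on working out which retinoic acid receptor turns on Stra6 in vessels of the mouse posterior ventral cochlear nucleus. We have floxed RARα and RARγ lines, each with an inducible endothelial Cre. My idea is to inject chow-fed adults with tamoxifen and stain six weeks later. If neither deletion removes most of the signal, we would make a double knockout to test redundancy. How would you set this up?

Your adult experiment could send you into an unnecessary cross. In these vessels, losing RARγ on chow reduces Stra6 only moderately, even after six weeks. Remove it from vitamin A-depleted mice and refeed for a week, and the staining is almost entirely missing. The essential change is to have the receptor gone before the vitamin arrives.

1. Set up timed pregnancies for both lines. Start 0 IU/kg vitamin A at embryonic day 14 and continue it after weaning. Starting with your existing adults has not been shown to work, and 2,400 IU/kg leaves plenty of Stra6 even with a prenatal start.
2. When pups are 4 weeks old, inject 2 mg tamoxifen intraperitoneally once daily for three days, including the Cre-negative littermates.
3. Provide 14,000 IU/kg from week 5, holding back some mice of every genotype on the deficient food. Collect at week 6, when refed wild-type mice have roughly regained normal staining.
4. Measure the percentage of CD31-positive vessel length carrying Stra6, and compare the refed minus depleted difference between each knockout and its controls. Separate bright from faint labelling, as RARγ loss shows mainly in the bright class.
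5. On spare sections, combine Stra6 staining with in situ hybridisation for the relevant deleted exon. Make sure that the probe labels Stra6-positive vessels in Cre-negative tissue. If stained knockout cells still have the exon, improve recombination. If they lack it, record the signal as unexplained.

Expect RARγ to be required for most of the first week's induction, and treat the RARα outcome as an open question. A second receptor could conceivably maintain Stra6 or induce it slowly, which this window would not reveal. For your question about turning it on, postpone the double knockout and start timed matings with the single lines.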